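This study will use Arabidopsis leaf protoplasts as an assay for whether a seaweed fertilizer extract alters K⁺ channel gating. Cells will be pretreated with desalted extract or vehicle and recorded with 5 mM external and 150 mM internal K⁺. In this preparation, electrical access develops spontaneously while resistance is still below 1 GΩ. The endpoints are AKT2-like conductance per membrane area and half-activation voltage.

The primary analysis will use cells held at a 0 mV command from before contact, even though this leaves the channels mostly open. Conventional holding near −70 mV often causes escalating inward current and cell loss after this kind of entry, which could be mistaken for extract toxicity.

Inclusion will require a holding current that declines to a plateau, normally within ten minutes, and acceptable input and access resistance on small steps. Increasing inward current will be logged as impending failure.

Each one-second step, from +120 to −160 mV in 20 mV decrements, will end with a 30 ms ramp from +70 to −70 mV and 20–30 seconds at 0 mV. Slopes of linear ramps, without leak subtraction, will be divided by area and fitted to

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]),

where V is junction-corrected step voltage, G_b background, G_max the plateau, z gating charge and V½ the midpoint.

Because the holding choice reflects a single laboratory's practice, we will report drift and losses in both groups.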